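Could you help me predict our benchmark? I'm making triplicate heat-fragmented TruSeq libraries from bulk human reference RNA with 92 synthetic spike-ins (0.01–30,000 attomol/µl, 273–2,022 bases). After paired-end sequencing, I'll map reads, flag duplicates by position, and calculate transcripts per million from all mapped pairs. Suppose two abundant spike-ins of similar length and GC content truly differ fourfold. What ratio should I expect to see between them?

I start from the fact that fragment counts scale roughly with molecule number times transcript length. Transcripts per million corrects for length, and both spike-ins share the same library denominator, so their ratio should track their molar ratio. Similar length and GC content also remove much of the scope for unequal recovery and amplification.

Could keeping the flagged duplicates distort that? PCR copies would have to inflate one spike-in substantially more than the other. With bulk input and comparable templates, I expect similar amplification, which cancels in the ratio. Many flagged pairs will also be independent molecules, because an abundant, short transcript offers only a limited set of likely fragment endpoints, even with paired ends. Removing them would discard proportionally more real signal from the more abundant spike-in and compress the ratio. Counting all mapped pairs is therefore the right choice here.

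I also consider sequence-specific priming and fragmentation. These make coverage uneven and can leave a reproducible bias between two transcripts, but averaging over hundreds of positions reduces it. My rough expectation is a discrepancy of tens of percent, well short of erasing a fourfold difference. Counting noise should be small for abundant species.

I would predict a ratio of about 4:1, or a log2 difference near 2, with close agreement among the triplicates. A particular pair landing somewhere around three to five would not surprise me. Just make sure the quantifier really includes the flagged reads, as you intend.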